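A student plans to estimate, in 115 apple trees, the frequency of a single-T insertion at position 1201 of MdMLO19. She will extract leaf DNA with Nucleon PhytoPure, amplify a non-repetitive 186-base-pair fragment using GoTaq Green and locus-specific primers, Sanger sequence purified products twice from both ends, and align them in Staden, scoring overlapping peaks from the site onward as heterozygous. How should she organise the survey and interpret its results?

Let's start with what reading heterozygotes from Sanger traces assumes: clean template, one locus, faithful copying and two alleles in equal amounts. We can ask whether apple gives us these.

Could artefacts produce the overlapping peaks? Apple leaves are rich in polysaccharides and phenolics, but PhytoPure is made for plant tissue, and carryover would mostly give weak or failed reactions. Taq slippage can mimic a one-base indel, but it needs a repeat tract, which this fragment lacks. Apple's duplicated genome could supply a second template, but our primers are locus-specific. A real heterozygote also has a distinctive signature: each read is clean up to the site, then becomes two sequences offset by one base. Noise is very unlikely to reproduce that from both directions.

The assumption apple doesn't always meet is diploidy, since some cultivars are triploid. An insertion on one of three copies should still give visible secondary peaks, so we would detect the carrier, although we couldn't confidently count its copies. If roughly a tenth of the trees were triploid, we would be adding about 12 copies to 230, probably shifting the allele frequency by a percentage point or two at most. Carrier frequency would be unaffected.

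So we can go ahead as planned. She should choose trees that represent the population of interest, count grafted clones and sports of one cultivar once, and record known ploidy and pedigree. Clean traces without the extra T are non-carriers, clean traces with it are insertion homozygotes, and traces that turn mixed at the site in both directions are heterozygotes. Anything discordant gets a fresh PCR. She can then report genotype counts, carrier frequency and allele frequency, which for 115 distinct diploids is the heterozygotes plus twice the insertion homozygotes, divided by 230. Known triploids are best listed separately, with the denominator adjusted.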